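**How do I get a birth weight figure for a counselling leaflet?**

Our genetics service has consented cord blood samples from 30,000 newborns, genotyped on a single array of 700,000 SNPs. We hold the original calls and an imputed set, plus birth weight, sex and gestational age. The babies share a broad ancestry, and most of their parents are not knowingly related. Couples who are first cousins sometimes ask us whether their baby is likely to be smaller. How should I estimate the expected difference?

**Top answer:** Regress birth weight on F_ROH, the share of each baby's genome in homozygous runs longer than 1.5 Mb.

Work from the original autosomal calls, unpruned, after `--maf 0.05 --geno 0.03 --mind 0.03`. The following PLINK settings aren't validated for your imputed set:

```
--homozyg --homozyg-window-snp 50 --homozyg-snp 50
--homozyg-kb 1500 --homozyg-gap 1000 --homozyg-density 50
--homozyg-window-missing 5 --homozyg-window-het 1
```

Each baby's F_ROH is its total run length in kilobases over 3,000,000. Include sex, gestational age and at least ten principal components, then scale the slope and its interval by 0.0625. The interval may be broad, and social confounding could inflate the estimate.

A ready-made coefficient such as F_UNI would probably make the difference look too small. Rare recessives seem to cause most inbreeding depression, and long runs make them homozygous whether or not you typed them. F_UNI dilutes that information with accidental homozygosity at common SNPs, retaining only about var(F_ROH)/var(F_UNI) of the slope. Largely unrelated parents make that fraction especially low.

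Published experience is mixed, so before printing anything, add F_UNI from `--ibc` to the model and confirm that the effect stays mainly with F_ROH.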